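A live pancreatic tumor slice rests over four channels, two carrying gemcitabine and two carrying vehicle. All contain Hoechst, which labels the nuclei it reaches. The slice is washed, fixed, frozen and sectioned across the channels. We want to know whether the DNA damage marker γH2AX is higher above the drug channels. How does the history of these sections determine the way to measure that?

Photograph the Hoechst on dry sections, before any buffer or mountant. The reason follows from how the bands arise. They exist because dye reached only some nuclei during life. After processing, every cell is permeable, and residual dye probably remains. Wetting can then label all nuclei, erasing bands that survived sectioning.

Because immunostaining requires liquid, position must be recorded first and response second. Edges and holes appear in both images, so use them for alignment. Transfer the dry band centers, then compare γH2AX-positive area fractions in identical strips over drug and vehicle channels.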